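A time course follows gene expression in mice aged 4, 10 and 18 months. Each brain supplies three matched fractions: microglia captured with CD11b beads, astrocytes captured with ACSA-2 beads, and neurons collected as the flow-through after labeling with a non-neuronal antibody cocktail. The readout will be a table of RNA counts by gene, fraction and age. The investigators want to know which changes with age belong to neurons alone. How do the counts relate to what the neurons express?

Begin with what the column does. It holds labeled cells and releases everything else. The flow-through can be at least 90% neurons, but it can also contain many weakly labeled endothelial cells or oligodendrocytes.

Let f be the share of RNA from those cells. If a gene's relative abundance is N in neurons and C in contaminants, the measured value is:

M = (1 − f)N + fC.

Even with N and C constant, a shift in f gives ΔM = Δf(C − N). Changing carryover therefore looks like aging, and deeper sequencing cannot correct it.

For an endothelial marker divided by a neuronal marker, the ratio is proportional to endothelial RNA over neuronal RNA. Because PCR roughly doubles its product each cycle, D = Ct(Cldn5) − Ct(Map2) rises by about one whenever that ratio halves. The procedure follows from these relations.

1. Identify the contaminants in a pilot. Measure D, along with Pecam1, Tubb3, Olig2, Aif1, Gfap, and the pericyte markers Kcnj8 and Rgs5.
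2. Reduce f by labeling whatever escaped. For oligodendrocytes, try anti-O4 depletion ahead of the cocktail.
3. Suspend the remaining cells in 80 µL of cold DPBS containing calcium, magnesium and 0.5% BSA. Add 20 µL of cocktail for 5 minutes at 2–8°C.
4. Add 20 µL of anti-biotin beads, plus 10 µL of CD31 MicroBeads if endothelium escaped, for another 12 minutes.
5. Load in 500 µL onto a rinsed LS column in the magnet, collecting the flow-through and two 1 mL washes.
6. Compare D in split samples with and without CD31 beads. This check matters because their benefit is unquantified and experience differs among laboratories.
7. Measure recovery, which spans roughly 24,000 to 450,000 cells or more. If RNA falls below about 100 ng, use one low-input library method across all fractions and ages, so that preparation bias does not become another difference between groups.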